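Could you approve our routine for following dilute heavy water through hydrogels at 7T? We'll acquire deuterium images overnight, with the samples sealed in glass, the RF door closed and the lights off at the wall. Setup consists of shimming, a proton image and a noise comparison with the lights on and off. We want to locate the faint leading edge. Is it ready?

Evaporation is the usual concern overnight, but sealed glass takes care of that.

I'm more interested in your unverified off state. Suppressing something often leaves a fraction running, and that fraction matters when the wanted signal is small. In movement research, volunteers told to stop aiming deliberately probably continue a little, which then gets counted as unconscious learning.

Your lighting may obey its switch just as incompletely. It can add noise at 46 MHz while dark, probably because its electronics stay energised. Both halves of your comparison would contain that noise, and the proton image wouldn't exclude it. The leading edge could sink into the background, making penetration look shallower than it is.

Before running, have facilities locate the lighting breaker, perhaps in the technical room, and confirm that it can stay off overnight without affecting oxygen monitoring, ventilation, the intercom or emergency lighting. With the coil loaded and gain and bandwidth fixed, add breaker off as the reference in your noise comparison, and repeat all three states. Unless the wall switch is just as quiet, leave the breaker off from prescan to final image.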